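"Antibody in this cup, so this cell secreted it." That would be my quick reading of the single-cell assay I've been studying, and it could be wrong. When cells are loaded together into open capture cups, antibody floats between them and sticks. More generally, a lasting signal can be present without the source that I assign to it.

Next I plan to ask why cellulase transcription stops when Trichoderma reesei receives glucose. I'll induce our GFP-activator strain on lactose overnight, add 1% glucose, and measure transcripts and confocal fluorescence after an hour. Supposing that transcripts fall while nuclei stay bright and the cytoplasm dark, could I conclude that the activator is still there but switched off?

That inference also assumes that signal and source have stayed together. The nucleus is my cup and GFP my captured antibody, though mine would be stranded by proteolysis, so blocking transfer wouldn't help. I would overestimate the remaining activator, and might chase an inhibitory modification when the protein had simply been destroyed.

GFP can withstand its partner's degradation and seems to escape poorly from this fungus's nuclei. From images I could say only that nuclear fluorescence persisted. I'll freeze biomass at both imaging times, before glucose and after, and extract cold with protease inhibitors. On an equally loaded anti-GFP Western, I'll distinguish the fusion from free GFP at 27 kDa. To write "still there", I need the full-length band to hold up, in nuclear fractions if I mean specifically in the nucleus.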